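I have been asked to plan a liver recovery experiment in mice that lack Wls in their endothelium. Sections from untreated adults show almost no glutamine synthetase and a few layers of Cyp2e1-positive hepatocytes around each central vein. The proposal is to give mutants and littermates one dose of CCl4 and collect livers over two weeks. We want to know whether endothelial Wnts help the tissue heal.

If I ran this as proposed, I could report excellent healing in livers that were never damaged. Cyp2e1 activates CCl4, so my instinct is to predict a thin necrotic cuff and intermediate ALT/AST. I should actually expect these mutants to resemble vehicle-treated mutants, despite their residual staining.

I can't extend that expectation to every narrow Cyp2e1 band, since stellate cell Rspo3 deletion protects only partly. Each genotype needs its own injury measurements. The Wls evidence is also thin, so I'll pilot with an early bleed to catch transient damage.

The decisive change is the order. I need Cdh5-CreERT2;Wls(f/f) mice with normal zonation at dosing. I'll give CCl4 on day 0 and follow it with three daily tamoxifen doses. Cre-only controls get identical treatment, and both genotypes need groups without CCl4, because deletion itself shifts the markers.

I'll require similar day 2 ALT/AST rises, backed by histology and perivenous F4/80 on days 3–5. Only then can I read glutamine synthetase, Cyp2e1 and E-cadherin on days 5, 7 and 15 as measures of repair.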